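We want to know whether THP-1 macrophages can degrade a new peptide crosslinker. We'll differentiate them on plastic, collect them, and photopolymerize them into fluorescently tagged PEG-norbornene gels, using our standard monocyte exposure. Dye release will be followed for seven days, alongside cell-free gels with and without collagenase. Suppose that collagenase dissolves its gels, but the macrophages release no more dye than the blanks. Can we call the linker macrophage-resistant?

The usual objection, that the assay might not detect cleavage, is answered by your collagenase control.

The weaker point is that your negative result assumes working cells, while the preparation was designed for them at a different stage. Hardiness can be lost during differentiation, and cells killed in preparation can look just like cells unable to do the job. Your exposure suits monocytes, but plastic-differentiated THP-1 macrophages can survive the same encapsulation badly, probably owing to radical damage. Degradation would then be underestimated, and a cleavable linker could be declared resistant. This doesn't happen in every group's hands, so you need to measure it in yours.

Before making the claim, encapsulate the cells as suspension monocytes, and differentiate them within the gel using 200 nM PMA for 72 hours. Wash at least twice, and start the dye measurement in fresh medium. Include gels with a linker that macrophages are known to cut. In both formulations, count live and dead cells on days 1, 3 and 7 and at the endpoint, and confirm CD11b and CD68. Resistance is a fair conclusion only if living macrophages, differentiated in place, degrade the familiar linker and spare yours.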